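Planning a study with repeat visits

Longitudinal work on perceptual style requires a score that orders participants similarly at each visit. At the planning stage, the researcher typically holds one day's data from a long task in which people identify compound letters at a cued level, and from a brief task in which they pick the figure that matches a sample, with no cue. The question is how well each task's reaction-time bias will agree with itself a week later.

The usual approach is to take each split-half correlation, discount both equally for the passage of time, and keep the higher. This assumes that the two biases are equally durable, and it can select the worse task.

Correct each session's split-half h to a reliability of 2h/(1+h). Then retest r ≈ stability × √(reliability₁ × reliability₂), with stability meaning how strongly error-free scores correlate between visits. For cued tasks, stability is only about 0.3-0.5, probably because passing states color a whole session. Extra trials cannot raise it.

Forecast from design instead. Expect a retest of 0.3-0.4 for the cued task and, tentatively, 0.6-0.7 for matching, and prefer matching. Do not cap that forecast at the brief task's corrected split-half, which rests on a handful of trials per median and is very uncertain.

Support for the matching reaction-time forecast is limited, so pilot two visits. Bootstrap participants to obtain intervals for both kinds of correlation, and solve for stability. If retest equals or exceeds a low split-half, lengthen the task before abandoning it.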